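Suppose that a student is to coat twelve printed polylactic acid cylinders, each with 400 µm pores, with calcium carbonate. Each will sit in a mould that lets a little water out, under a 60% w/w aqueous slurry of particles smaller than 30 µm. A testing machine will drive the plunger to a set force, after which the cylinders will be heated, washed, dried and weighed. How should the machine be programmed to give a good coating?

The mass gained in such an experiment is the ceramic that enters the scaffold and survives washing, and it depends on how quickly the plunger moves. Practical experience shows that a stroke of 1–5 mm/min reaches the set force yet coats sparsely, so specifying force alone is insufficient. Uptake grows with speed and levels off near 100 mm/min, at roughly 6–8% of the finished weight. The student should therefore find the yield force on a spare cylinder, choose a lower target, and drive straight to it at 100–200 mm/min.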